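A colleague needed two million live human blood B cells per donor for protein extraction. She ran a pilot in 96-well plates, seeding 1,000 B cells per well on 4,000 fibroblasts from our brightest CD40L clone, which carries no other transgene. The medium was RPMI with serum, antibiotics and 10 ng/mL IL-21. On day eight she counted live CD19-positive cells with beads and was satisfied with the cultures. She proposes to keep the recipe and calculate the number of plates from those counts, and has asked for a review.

Her plan is sound, and she can keep the bright clone.

Strong CD40L expression becomes a concern when IL-4 is present alongside IL-21, whether it is pipetted in or secreted by engineered feeders. IL-4 can then reduce survival and yield, and high CD40L makes the loss worse. Her only added cytokine is IL-21, and her fibroblasts were engineered to make only CD40L. Under those conditions, there is no reason to expect a dimmer clone to improve viability.

She should scale up in the ordinary way.

1. Calculate the live B cells in each pilot well as live CD19-positive events divided by bead events, multiplied by the number of beads added. Correct for the fraction sampled if only part of the well was used, and make sure the gate excludes fibroblasts.
2. Average the replicate wells for each donor separately. Divide by the 1,000 cells seeded to obtain fold expansion.
3. Divide two million by the mean yield per well to obtain the number of wells required. Round up, and add spare wells to cover losses during washing and feeder removal.
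4. Seed the production plates with the same cell numbers, medium volume and 10 ng/mL IL-21, and follow the pilot's feeding schedule.
5. Harvest on day eight, since that is the day her estimate describes. Record both the absolute live count and viability.
6. Separate the B cells from the fibroblasts, check purity and recount before lysis, so that feeder protein does not contaminate the extract.

Donors can differ in how well their cells grow, so any donor who was not in the pilot should get a small test culture or a generous margin of extra wells. With that allowance, she can set up the plates as proposed.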